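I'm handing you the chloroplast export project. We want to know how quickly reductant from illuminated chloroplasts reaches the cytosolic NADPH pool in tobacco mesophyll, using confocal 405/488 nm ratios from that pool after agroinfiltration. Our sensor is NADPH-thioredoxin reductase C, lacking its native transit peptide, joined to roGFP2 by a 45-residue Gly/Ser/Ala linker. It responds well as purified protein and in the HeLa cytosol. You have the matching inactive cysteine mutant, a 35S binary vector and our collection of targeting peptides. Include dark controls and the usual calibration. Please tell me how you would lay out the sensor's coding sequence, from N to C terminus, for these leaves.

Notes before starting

The pool I need to read is cytosolic, and a protein stays there unless something sends it elsewhere. HeLa cells have no plastids, though, so their result cannot tell me whether part of this fusion looks like a transit peptide. Even modest import would hurt, because stromal sensor would respond to light directly and mimic very fast export.

The linker deserves a look on that score. Forty-five unstructured, uncharged residues with plenty of serine and alanine bear some resemblance to a plastid targeting sequence. But import is normally initiated from an exposed N terminus, and this stretch sits between two folded proteins. Provided I leave it there, I see little danger. NTRC itself is a chloroplast enzyme, but its address was in the peptide already removed.

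Would anything from the peptide collection help? A nuclear export signal is the only candidate. The fusion is roughly 80 kDa and NTRC dimerizes, so passive nuclear entry should be slight, and nuclear NADPH exchanges freely with the cytosol anyway. A membrane anchor would bias sampling and might hinder dimerization. Swapping the domain order would also disturb a geometry that already transfers electrons well, for no clear gain.

Both halves can do other chemistry in a leaf. Endogenous glutaredoxins can couple roGFP2 to glutathione, and the thioredoxin domain may meet other partners. The 488 nm laser also drives photosynthesis. These affect interpretation, but no targeting peptide would cure them, and the inactive mutant and dark controls are already there to reveal responses unrelated to NTRC or the intended illumination.

I will build, under 35S, a start methionine, NTRC without its transit peptide, the existing 45-residue linker, roGFP2 and a stop codon, with no targeting sequence added. The cysteine mutant gets the identical layout. I am fairly sure this will be cytosolic. Because mesophyll cytoplasm is squeezed thinly around the plastids, I will confirm in the first images that the GFP signal outlines the chlorophyll fluorescence without filling it.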